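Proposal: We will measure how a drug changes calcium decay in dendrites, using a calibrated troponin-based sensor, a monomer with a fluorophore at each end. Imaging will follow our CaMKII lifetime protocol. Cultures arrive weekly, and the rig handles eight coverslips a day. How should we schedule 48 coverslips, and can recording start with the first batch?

Review: Reading kinetics from a doubly labelled protein raises the question of what the labels might obstruct. Interference can be selective: His6 on ubiquitin can suppress its attachment to one substrate while sparing another, for reasons still untested. Likewise, terminal fluorophores spare CaMKIIα assembly but appear to disrupt CaMKIIβ, which should shorten activity sustained by phosphorylation between subunits. Those sensors need their oligomeric state verified before recording.

That artefact requires a complex that can fall apart. Your sensor works as a single chain, so there is no assembly to verify.

Start with the first batch. Record eight coverslips from each of six independent cultures, four with drug and four with vehicle in random order, and compare decay times within each culture.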